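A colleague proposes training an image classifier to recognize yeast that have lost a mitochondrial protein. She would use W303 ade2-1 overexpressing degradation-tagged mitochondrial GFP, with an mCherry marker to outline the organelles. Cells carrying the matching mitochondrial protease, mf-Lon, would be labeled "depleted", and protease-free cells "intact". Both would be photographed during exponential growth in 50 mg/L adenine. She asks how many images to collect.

**Review:** More images cannot repair these labels. In W303 ade2-1, visible removal of this reporter requires adenine to run low, so both proposed classes would be bright. The classifier would either fail or learn incidental differences between the cultures.

She should grow both strains with 50 mg/L adenine to OD600 1.2–1.5, wash them, and resuspend them at about OD600 3 in minimal medium containing 1% glucose and 0–2 mg/L adenine. The protease strain is dimmer after 2–3 hours. An untagged GFP strain should be imaged alongside, because untagged GFP brightens during this treatment.

For strongly depleted examples, she should use supplemented minimal medium with 19 mg/L adenine and 2% glucose, shaking for 16–18 hours at 30°C without diluting back. Most cells then lose most of their signal. These starved cells also accumulate a pigment that fluoresces in the mCherry channel, so red signal cannot simply be read as mitochondria.

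The plan should proceed with low-adenine cultures, brightfield cell outlines, and labels assigned from measured GFP relative to matched protease-free cells.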